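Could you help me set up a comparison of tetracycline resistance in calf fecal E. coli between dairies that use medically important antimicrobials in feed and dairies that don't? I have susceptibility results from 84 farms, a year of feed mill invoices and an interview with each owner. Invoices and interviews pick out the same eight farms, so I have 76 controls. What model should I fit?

Verify your controls before fitting anything. Premixes sold by veterinarians bypass mills and often go unmentioned in interviews, so both sources can miss the same farms, perhaps half of all users. That fraction is uncertain, and eight is your minimum. Exposed farms among the controls could hide a real difference.

Request prescriptions and sales records from every practice serving all 84 farms. Match each prescription to a mill delivery, a veterinary sale or no purchase. Classify farms with any purchase or reported use as presumably exposed, then fit a logistic model with a random farm effect.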